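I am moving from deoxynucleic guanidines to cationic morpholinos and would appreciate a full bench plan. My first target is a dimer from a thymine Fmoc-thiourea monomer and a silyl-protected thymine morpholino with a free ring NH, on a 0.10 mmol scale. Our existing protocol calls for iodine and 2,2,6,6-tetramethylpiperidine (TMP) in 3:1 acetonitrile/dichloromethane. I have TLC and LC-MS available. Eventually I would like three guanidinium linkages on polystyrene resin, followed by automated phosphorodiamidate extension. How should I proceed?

The change that matters most is replacing TMP with a large excess of N-ethylmorpholine (NEM). The reaction passes through a carbodiimide, which your primary amines captured efficiently, so TMP remains fine for them. With a morpholino NH as the partner, TMP competes in spite of its four methyl groups, and its adducts become the major side products. Reducing it leaves the rival present. NEM is a mild tertiary amine that makes no stable guanidine, and using it liberally improves yield at no cost to Fmoc.

The reagents and addition order below are established, while the amounts, sampling times and thiosulfate wash are suggestions.

1. Dissolve 0.11 mmol of the amine in 2–4 mL of dry dichloromethane. Your thymine thiourea will not dissolve in the acetonitrile mixture.
2. Add 30 mg of iodine (0.12 mmol).
3. Add 127–253 µL of NEM (1–2 mmol).
4. Finish with 0.10 mmol of thiourea.
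5. Stir at room temperature, sample at 15, 30 and 60 minutes, and carry on until no thiourea remains.
6. Evaporate, extract with ethyl acetate, wash with aqueous thiosulfate, concentrate and purify.
7. Verify the product by LC-MS, since side reactions also consume thiourea. Its neutral mass is the sum of both partners minus 33.99 Da. Thiourea − 15.98 Da indicates the urea formed by water, and a drop of 222.07 Da indicates Fmoc loss. Any batch made with TMP should also be checked at thiourea + 107.16 Da.
8. Before scaling up, run small reactions with roughly 5, 10 and 20 equivalents of NEM, and keep the loading at which yield plateaus.

On resin, stay with NEM and dichloromethane, which swells polystyrene far better than acetonitrile does. Make the guanidine linkages by hand, because sulfur precipitates and can clog the lines, then move the resin to the synthesizer. The supporting evidence is narrow, so run a pilot for other secondary amines, nucleobases besides thymine and adenine, or more than four guanidinium linkages.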